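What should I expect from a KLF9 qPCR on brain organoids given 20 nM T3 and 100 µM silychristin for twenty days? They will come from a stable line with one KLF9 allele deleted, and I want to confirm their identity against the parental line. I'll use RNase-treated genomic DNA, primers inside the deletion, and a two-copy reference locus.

A hormone-responsive gene measured after prolonged transport inhibition does call for care, since a downstream response can move against intuition. This treatment can raise KLF9 RNA above T3 alone, by an unknown mechanism. Anyone testing MCT8 blockade should therefore measure T3 depletion from the medium instead of demanding lower expression.

For that rise to mislead you, though, your assay would have to count transcripts. Yours counts genomic copies, and the remaining allele is one copy however busily it is transcribed. Run the normal copy-number assay, normalise to the reference locus, and expect half the parental value, or about one cycle later, with or without silychristin.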